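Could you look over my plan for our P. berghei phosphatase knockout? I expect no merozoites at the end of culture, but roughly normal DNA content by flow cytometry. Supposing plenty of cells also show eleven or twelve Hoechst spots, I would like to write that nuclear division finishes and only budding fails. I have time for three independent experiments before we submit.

Those readings would not yet support that sentence. Arrested pbsip2 knockout schizonts can show over ten spots in more than a third of cells, while Giemsa puts only a few percent that high. Your mutant could do likewise, so I would plan as follows.

In each experiment, split the final mutant and control samples between Hoechst and Giemsa thin smears. Have a colleague code them, then score 100 schizonts per stain and condition as 2–5, 6–10 or above 10. Compare genotypes within each stain, and make sure the stains match in segmented controls.

Keep the flow cytometry, since normal DNA content argues against a large replication defect. It cannot tell you whether nuclei divided.

Most importantly, fix some arrested cells for electron microscopy. Surplus spots would most likely be chromosome sets sharing an envelope, which would contradict your sentence. Separately enclosed sets would instead mean that Giemsa was undercounting.

Give Hoechst foci and Giemsa nuclei their own panels, and leave "nuclear division finishes" out of the manuscript unless the envelopes show it.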